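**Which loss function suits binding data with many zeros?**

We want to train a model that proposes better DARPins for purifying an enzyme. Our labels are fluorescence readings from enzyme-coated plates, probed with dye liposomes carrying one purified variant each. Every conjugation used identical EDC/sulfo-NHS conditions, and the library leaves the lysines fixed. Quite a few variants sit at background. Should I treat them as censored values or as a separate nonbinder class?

**Best answer:** Validate the labels before choosing either. With random amine coupling, a few substitutions can take a good binder down to background even though its lysines are untouched, probably through poorer yield or orientation. Because that error depends on sequence, replicates will reproduce it and your model will learn it as binding.

Nobody knows how common this is, so first run the parent and a spread of dark, dim and bright variants, unconjugated, by SPR or BLI.

For training labels, remeasure with a fixed attachment point:

1. Express all constructs with one terminal Avi-tag, remote from the binding face.
2. Label with BirA, remove leftover biotin, and verify near-complete biotinylation by gel shift.
3. Load them on a shared lot of streptavidin liposomes, titrating from roughly 1–4 nM protein at 1 µM total lipid.
4. Read them at the same molar loading, not past the peak, alongside individual blocker-only controls.

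Treat unverified zeros as unknown and the old weak readings as doubtful. Even the new labels reflect avidity, so predicting affinity requires affinity measurements.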